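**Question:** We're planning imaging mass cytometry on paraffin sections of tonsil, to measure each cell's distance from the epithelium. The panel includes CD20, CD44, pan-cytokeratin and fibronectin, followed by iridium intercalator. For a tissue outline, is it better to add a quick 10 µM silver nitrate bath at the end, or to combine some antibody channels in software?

**Best answer:** A final bath acts on everything you have already put on the slide. Even reagents with unmistakably different signals may form solids together, so an apparently optional step can corrupt an essential one.

Your essential step is locating cells by their iridium. False nuclei would contribute distances for cells that don't exist, and could suggest cells in spaces that are really empty.

Choose the software route. Silver nitrate following the intercalator can generate flakes with both metals in them, and 10 µM is enough. The reason isn't known, and dropping the silver channel later won't remove them from the nuclear image. Stain without silver, then normalize CD44, pan-cytokeratin and fibronectin to their 0.5th and 99.5th percentiles. Clip each to the range zero to one, average the well-stained ones, and segment using that outline together with iridium.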